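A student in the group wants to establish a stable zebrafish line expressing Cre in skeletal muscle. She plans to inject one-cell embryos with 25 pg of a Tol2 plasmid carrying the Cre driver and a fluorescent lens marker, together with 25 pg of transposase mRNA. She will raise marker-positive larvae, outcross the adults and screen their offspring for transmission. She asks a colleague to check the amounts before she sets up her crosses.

Borrowing a customary picogram dose is the usual way to plan an injection, and it fails when the needle contains Cre protein. TAT-Cre at 100 pg delivers too little enzyme to recombine a reporter detectably. For that job one starts at 1–2 ng into the cell and titrates.

Her needle, however, contains plasmid DNA and transposase mRNA. The aim is to integrate a driver, and the fish will later make their own Cre from it. Tens of picograms are the normal amounts for Tol2 transgenesis. Raising the plasmid to nanograms would kill or deform many embryos. Patchy marker expression in the injected generation is also expected, and gives no reason to change the dose.

She should calibrate her drop, inject into the cell early and keep uninjected siblings to judge clutch quality. She can then raise healthy larvae with fluorescent lenses, identify transmitting founders by outcrossing, and check the muscle pattern by crossing their offspring to a floxed reporter. The plan should go ahead with 25 pg of each component.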